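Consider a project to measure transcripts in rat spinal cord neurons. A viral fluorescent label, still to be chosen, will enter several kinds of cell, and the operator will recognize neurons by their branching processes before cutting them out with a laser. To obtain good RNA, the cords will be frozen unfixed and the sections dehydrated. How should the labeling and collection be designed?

Start from what the operator sees, which is only the fluorescence remaining after preparation. Brightness in live or fixed tissue therefore cannot settle the choice.

Next, ask which labels remain. In fresh-frozen mouse brain taken through air-drying, ethanol and xylene, soluble GFP and mCherry become invisible, probably by leaking through damaged membranes. Farnesylated GFP fails too. ChR2-YFP and eNpHR3.0-YFP still outline dentate granule cell bodies and dendrites. Fusion to the transmembrane protein accounts for this: mCherry disappears from dried, frozen and thawed cultured cells, yet stays visible when joined to ChR2.

Then ask how much of the cell must show. For somata alone, one would first try a soluble reporter with fresh embedding and sections kept frozen until rapid dehydration. Recognizing branches points to a direct fusion, with retention in rat cord to be checked.

The procedure follows. Express ChR2-YFP sparsely, and confirm expression in a paraformaldehyde-perfused cord. From an unfixed cord, air-dry 10–12 µm sections on glass for five minutes, then use 75%, 95% and 100% ethanol for 30 seconds each and xylene for one minute. If processes are distinct, adopt that construct for every group and capture immediately after processing.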